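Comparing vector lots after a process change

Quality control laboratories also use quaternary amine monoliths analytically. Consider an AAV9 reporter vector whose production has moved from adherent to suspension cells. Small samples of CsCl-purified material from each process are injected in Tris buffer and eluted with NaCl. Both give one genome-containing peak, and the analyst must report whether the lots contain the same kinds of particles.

Analysts usually overlay the traces and accept a match, but magnesium-free buffers can conceal full capsids whose VP1 N-terminus has moved outside. These have normal density and need suitable magnesium levels to emerge as a later peak.

Screen 2, 5, and 10 mM MgCl₂ in both eluents, then compare the lots' late peaks under the best-resolving condition. AAV9 can separate at 2 mM on a high-resolution monolith, whereas AAV8 should start at 10 mM. Confirm exposure by antibody binding to intact particles. Lower potency is unestablished for AAV9 and requires a transduction assay.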